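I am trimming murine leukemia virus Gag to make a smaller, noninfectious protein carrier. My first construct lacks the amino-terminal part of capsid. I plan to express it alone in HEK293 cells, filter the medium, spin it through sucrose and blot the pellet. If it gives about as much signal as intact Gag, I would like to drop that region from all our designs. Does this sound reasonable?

A pellet band arises whenever Gag leaves cells in a form that passes the filter and sediments, whether or not it has assembled properly. HIV-1 Gag lacking its capsid N-terminal domain, expressed alone in HEK293T cells, gives a band while the cells show dense membrane patches and no recognizable particles. That is established for the HIV-1 deletion, so your mouse virus construct needs its own check.

Transfect the deletion, intact Gag and empty vector in parallel. At 48 hours, collect the medium for your blot and fix the same cells in 2.5% glutaraldehyde. Examine 60–80 nm sections by electron microscopy at 50,000×.

Intact Gag must show spheres, or the experiment needs repeating. If the deletion gives a band with only patches, report release of pelletable Gag with abnormal assembly. Before saying that it releases no particles, also image both Gag pellets, resuspended without detergent. Drop the region from your designs only if the band comes with spherical buds and free particles.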